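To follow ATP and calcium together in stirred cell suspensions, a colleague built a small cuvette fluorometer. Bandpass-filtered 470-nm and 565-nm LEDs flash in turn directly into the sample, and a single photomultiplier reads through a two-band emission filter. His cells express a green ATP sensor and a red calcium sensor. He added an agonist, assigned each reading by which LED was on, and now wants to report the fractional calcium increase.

Sorting by LED works only if each source excites what he assumes. Phosphor-based 565-nm LEDs carry a side peak around 425 nm that bandpasses may miss. His photomultiplier would then register violet-excited ATP sensor fluorescence as red, raising the baseline and understating the calcium increase.

He should insert a 450-nm longpass between that LED and the cuvette. The error has no established size, so he should read green-only cells with and without it. A decrease exceeding normal transmission loss means rerunning the assay, filter in place, before interpreting or unmixing anything.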